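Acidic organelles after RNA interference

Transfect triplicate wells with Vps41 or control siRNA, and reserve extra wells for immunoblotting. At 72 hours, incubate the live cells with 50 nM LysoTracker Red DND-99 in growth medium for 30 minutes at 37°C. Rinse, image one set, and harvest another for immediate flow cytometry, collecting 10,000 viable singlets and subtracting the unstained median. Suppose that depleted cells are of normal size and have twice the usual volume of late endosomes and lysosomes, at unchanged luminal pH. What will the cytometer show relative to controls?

LysoTracker is a weak base that accumulates in acidic compartments, so at unchanged pH, twice the volume should hold about twice the dye. The cytometer sums that signal over the cell, whether the organelles are clustered, enlarged or more numerous.

The dye is also somewhat lipophilic, and any retained in other membranes will survive subtraction of the unstained median. If that made up a fifth of the control signal, your doubling would read as 1.8-fold. Even at half, you would see 1.5-fold, so it would have to dominate to hide the change. At 50 nM, staining is normally mostly acid-dependent, and equal cell size makes a large difference in background unlikely. Your images should show puncta against dim cytoplasm, and a bafilomycin-treated well would measure the background if you want it.

Weak bases can also raise the pH of the compartments they label, but this low dose for 30 minutes should do little. The cells take up only a small share of the dye in a normal volume of medium, so the supply shouldn't cap the signal either.

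Rinsing and harvesting matter because the labelling is reversible, and some dye will leak out in dye-free buffer. Trypsin and EDTA act mainly at the cell surface and shouldn't collapse lysosomal pH in viable cells. Losing a similar fraction from both groups leaves the ratio intact, and prompt analysis keeps any difference small. Match the time from rinse to acquisition. Effects of the transfection reagent on endosomes are shared by your control siRNA wells.

I expect the Vps41-depleted population to shift to higher fluorescence, with a background-subtracted median about twice that of controls, or slightly less. That would reflect the larger acidic volume you describe, although the cytometer alone couldn't distinguish it from stronger acidification.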